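Tendon collagen has a pattern that repeats about every 67 nanometres, and stretch is quoted as a percentage of the starting repeat. The chemical methylglyoxal shortens that repeat. A treated fibril thus earns a higher score for reaching exactly the same spacing as an untreated one.

In immunology, a displayed protein fragment may be scored against the total amount of the MHC molecule holding it. Rapid breakdown of an abundant source protein can increase that total too, probably by relieving a shortage of fragments, so the score rises too little. The mechanisms differ, but each calculation trusts a baseline that the experiment has altered.

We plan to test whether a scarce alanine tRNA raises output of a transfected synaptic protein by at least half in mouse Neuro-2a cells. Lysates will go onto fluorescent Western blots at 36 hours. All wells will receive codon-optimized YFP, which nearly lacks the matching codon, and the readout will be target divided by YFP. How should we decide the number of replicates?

Before counting replicates, notice that the divisor is exposed to the treatment. If it responds, every repeat carries the same bias, and repetition merely tightens the interval around a wrong answer. YFP occupies the position of the starting repeat or the MHC total. Should it and the target both rise by half, any number of wells would point to no effect.

For this tRNA and cell line, that is only a suspicion. However, supplying more of a scarce tRNA can increase a reporter almost devoid of its codon: tRNA-Thr(UGU) does so to optimized GFP in HEK293 cells. YFP's sequence is thus no guarantee.

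Run a pilot titration with independent transfections, including wells with YFP but no target. Express each protein against total lane protein, and treat both as results. Choose the replicate number from the scatter in target per total protein, allowing for more transfections because delivery is now uncorrected. Budget on the potentially tighter YFP ratio only if the pilot excludes a YFP shift large enough to matter.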